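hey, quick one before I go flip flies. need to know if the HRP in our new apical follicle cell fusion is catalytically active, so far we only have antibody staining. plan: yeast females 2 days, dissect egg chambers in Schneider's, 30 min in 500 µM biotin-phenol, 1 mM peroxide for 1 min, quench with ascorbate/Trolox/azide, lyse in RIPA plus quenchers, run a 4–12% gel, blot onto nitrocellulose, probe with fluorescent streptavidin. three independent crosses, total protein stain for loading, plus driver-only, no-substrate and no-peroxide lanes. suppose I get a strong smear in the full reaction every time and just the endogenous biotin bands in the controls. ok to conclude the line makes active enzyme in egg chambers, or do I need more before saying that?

What I want to know is whether anything besides your fusion could produce that smear. Egg chambers have their own peroxidase activity, which crosslinks the eggshell, so added peroxide could drive native enzymes to oxidize biotin-phenol right beside the apical follicle surface. That is a real possibility in this tissue, but driver-only chambers given the full reaction contain the same enzymes. Yeasting changes the mix of stages, yet it does so in both genotypes. A clean driver-only lane across three crosses makes native activity an unlikely explanation.

Streptavidin also binds naturally biotinylated carboxylases, which ovaries have in abundance, but those give the discrete bands in your controls. Peroxide can damage and crosslink proteins, conceivably making them sticky or fluorescent, but the no-substrate lane would show that. Biotin-phenol simply clinging to yolk would appear in the no-peroxide lane, and membrane fluorescence would not track the full reaction.

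Next I wonder about the solutions. Schneider's contains tyrosine and other components that can compete for the enzyme or consume radicals, and the developing eggshell may restrict substrate access. Both would weaken labeling, so they would matter for a negative result rather than your strong positive. Ascorbate can generate radicals with peroxide and trace metals, but the driver-only sample gets that same mixture. RIPA could release enzyme that keeps labeling in the lysate, although you have quenchers there too, and any such labeling would still require active HRP. That would affect a claim about where labeling happened, which you aren't making. Finally, HRP needs heme, calcium and disulfide bonds to function, and I see no plausible way for this brief incubation to manufacture strong activity from an otherwise dead fusion.

Go ahead as planned. With the pattern you describe, I would be very confident that the line makes catalytically active HRP in egg chambers. The risk of a false positive is low because the signal requires the transgene, substrate and peroxide together, so you need nothing more.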